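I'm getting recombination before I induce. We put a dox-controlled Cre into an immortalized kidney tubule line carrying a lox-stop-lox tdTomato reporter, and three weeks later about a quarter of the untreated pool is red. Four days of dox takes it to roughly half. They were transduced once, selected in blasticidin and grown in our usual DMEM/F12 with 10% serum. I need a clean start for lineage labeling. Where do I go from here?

Your likeliest problem is leaky Cre expression in part of the pool, usually cells with several copies or an integration near an enhancer. Recombination is permanent, so even a trickle of Cre adds up over three weeks. Tetracycline in your serum may contribute, as may a burst of Cre just after transduction.

To separate these, sort tdTomato-negative cells from your earliest stock, split them between your usual serum and certified tetracycline-free serum, and follow them by flow for two weeks. Include the reporter line without Cre to set your gates. If red cells return only in your usual serum, changing serum is the fix. If they keep accumulating in both, the construct leaks. If both stay clean, it was an early burst or you have sorted away the leakiest cells, and you can use that pool provided it still induces.

I would start cloning from the same sort, in tetracycline-free serum, because only about a third of your unlabeled cells responded to dox, and sorting negatives also enriches for nonresponders. Split 20 to 30 clones into duplicate wells, give one 1 µg/mL dox for four days, refreshed every two days, and keep the other as a stock that never sees dox. Aim for under 1% red after three weeks untreated and over 80% after induction. If induction stays poor, deliver constitutive Cre to a sample. Cells that receive it but stay dark have probably silenced or lost the reporter.

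If no clone is both tight and inducible, rebuild from the reporter line with dox-controlled CreERT2 at an MOI below 0.3. Labeling then needs both dox and 4-hydroxytamoxifen (typically 0.1 to 1 µM), which greatly reduces background.

Whichever route works, freeze plenty of early vials, keeping two or three lines if you clone. Sort out red cells just before each experiment, and carry an untreated arm to the final time point so you know how much labeling is background.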